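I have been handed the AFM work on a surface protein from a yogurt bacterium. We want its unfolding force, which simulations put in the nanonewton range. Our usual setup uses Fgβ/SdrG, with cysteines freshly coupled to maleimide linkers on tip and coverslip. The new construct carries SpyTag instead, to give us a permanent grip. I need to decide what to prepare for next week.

Permanent grip means each tether gets just one pull, and that worries me. Its maleimide adducts will still be ring-closed and relatively weak. Our reversible handle probably reaches about 2 nN because repeated stretching hydrolyzes those rings and toughens the anchors. So SpyTag could actually cost me force.

I'll put the reversible handle back for the main measurement. Since the mechanism is only inferred, I'll also pilot the SpyTag version with and without mild alkaline hydrolysis of both anchors, checking that it still folds and comparing detachment forces at matched loading rates.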